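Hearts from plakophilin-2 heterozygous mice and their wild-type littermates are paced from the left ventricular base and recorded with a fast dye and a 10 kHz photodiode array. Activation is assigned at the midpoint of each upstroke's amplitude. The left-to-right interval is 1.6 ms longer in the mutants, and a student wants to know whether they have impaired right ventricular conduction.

**1. What should the student examine first, and why?**

She should map the shapes of minimally filtered upstrokes in both genotypes. Over the thin right ventricle, a fast rise often gives way to a slower one, probably of septal origin. This lifts the midpoint and delays its crossing by roughly 2 ms. If that shape is more prominent in mutants, it could explain the whole difference.

**2. How should she reanalyze the recordings if the late sites have two phases?**

She should time every site at its Savitzky–Golay derivative peak, choosing the narrowest stable window and confirming that the peak marks the early phase. She should then map midpoint time minus derivative time and report the intervals under both criteria.

**3. Would a remaining 1 ms prove impairment?**

No, because retiming only about halves the error, whose size is loosely known and may vary with wall thickness. She needs unipolar electrograms timed at their steepest downstroke. Mean neighboring optical time minus electrode time, grouped by region and shape, gives her own error.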